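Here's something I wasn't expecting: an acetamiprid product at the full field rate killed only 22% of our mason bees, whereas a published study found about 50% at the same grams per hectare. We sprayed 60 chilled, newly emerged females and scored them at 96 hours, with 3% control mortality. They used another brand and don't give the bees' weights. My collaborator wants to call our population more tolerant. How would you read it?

I wouldn't call them more tolerant yet, since twofold differences between studies are common. I'd consider these first:

1. The brands may differ in solvents and surfactants, which change uptake through the cuticle.
2. Equal grams per hectare needn't mean equal dose per milligram of bee, because spray volume, coverage and body size all matter.
3. Their bees' species, sex, age, chilling or scoring time may differ, so ask the authors, and request weights too.
4. Either product's acetamiprid content may differ from its label, and a weak pack makes bees look tolerant. Have yours assayed, and ask whether theirs was.

Next, run both brands side by side, dosed by assayed content, on weighed females at five rates plus a water control, with about 30 bees each, confirming spray concentrations and measuring deposit on spare bees with dye. If only their brand kills about half at field rate, formulation is the likely explanation. Claiming tolerance would take both populations tested together, ideally comparing topical LD50s per gram of bee.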